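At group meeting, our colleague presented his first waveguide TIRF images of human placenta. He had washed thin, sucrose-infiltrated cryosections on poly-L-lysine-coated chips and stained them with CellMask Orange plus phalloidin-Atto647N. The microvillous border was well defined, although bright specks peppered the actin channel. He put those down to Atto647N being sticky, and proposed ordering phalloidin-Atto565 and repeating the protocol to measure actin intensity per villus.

The new conjugate is unlikely to help, because either one leaves specks on a waveguide when combined with CellMask. His current phalloidin should be clean once the membrane dye is left out.

He should put serial sections on two chips and keep their solutions apart. After thorough removal of the sucrose-methylcellulose, one gets phalloidin at around 1:100 and the other CellMask at 1:2,000, both for 15 minutes in room-temperature PBS. Sytox Green on each will help him find corresponding villi. Because CellMask coats the chip as well, he should run the laser through that waveguide until the surrounding background stops fading before he captures membranes.

Intensities should come from the section without CellMask. The microvillous border in his first images is still informative, but the specks should be flagged as likely co-staining artifacts and omitted. This advice rests on limited observations with no established mechanism. Viewing a phalloidin-only section beside a co-stained one at matched settings will show whether it explains his specks.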